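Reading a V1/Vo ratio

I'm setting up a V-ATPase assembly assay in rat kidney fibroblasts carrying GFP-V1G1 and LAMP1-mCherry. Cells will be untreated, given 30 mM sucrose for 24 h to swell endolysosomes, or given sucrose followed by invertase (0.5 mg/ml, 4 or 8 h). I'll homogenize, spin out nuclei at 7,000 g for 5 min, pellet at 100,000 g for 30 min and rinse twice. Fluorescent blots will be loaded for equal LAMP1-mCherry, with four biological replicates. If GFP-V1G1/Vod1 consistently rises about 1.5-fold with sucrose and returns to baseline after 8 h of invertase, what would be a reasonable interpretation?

Vod1 belongs to the membrane sector, whereas V1G1 remains in a rinsed membrane pellet mainly when V1 is docked on Vo. Their ratio is therefore an index of assembly. Both are measured in the same lane, so any effect of sucrose on LAMP1-mCherry changes the loading without changing the ratio.

The pellet also contains Golgi, early endosomal and plasma membranes, which raises the question of whose pumps are responding. For those membranes to explain the result, they would have to gain V1 with sucrose and lose it again with invertase. Yet sucrose accumulates in endolysosomes, and endocytosed invertase relieves the swelling by digesting it there. The reversal thus ties the effect to that compartment. Unresponsive pumps elsewhere would dilute the change. Likewise, the fairly hard 7,000 g spin may remove some swollen organelles, but losing the responding membranes would tend to shrink the rise.

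A reasonable interpretation is that sucrose loading reversibly increases V-ATPase assembly, most plausibly on the swollen endolysosomes, and that assembly returns to baseline as invertase clears the sucrose and lysosomes re-form. Report it as an approximately 1.5-fold increase in membrane-associated V1 per Vo. That figure is an average over the recovered membranes, so the change on endolysosomes themselves may be larger.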